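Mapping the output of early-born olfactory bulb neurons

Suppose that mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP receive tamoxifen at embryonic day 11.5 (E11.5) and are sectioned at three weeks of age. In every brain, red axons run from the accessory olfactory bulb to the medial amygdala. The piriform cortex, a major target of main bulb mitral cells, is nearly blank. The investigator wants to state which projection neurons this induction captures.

These sections cannot yet show that the induction is specific to the accessory bulb. A neuron becomes visible only if it both recombines and expresses enough reporter to be detected. TRE-tdTomato-sypGFP is bright in accessory neurons but barely shows main bulb mitral axons, so it makes a mixed early-born population look purely accessory. Every mouse carries the same reporter, and more mice will repeat the error. Transgene silencing may be responsible, although this is untested.

Work through the following steps, of which the second and third matter most.

1. Find out which cells recombine at each induction time with a broadly expressed, directly Cre-dependent nuclear reporter, such as Tau-mGFP-nLacZ.
2. Ask whether the tracing reporter can display mitral cells at all. Induce at E12.5, when this driver tags them most heavily. If their axons are still undetectable, a blank piriform cortex after E11.5 induction is uninformative.
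3. Repeat the E11.5 induction with a reporter at another locus, such as ROSA26-TRE-mGFP, which can show both pathways. Keep the drivers, dose and timing unchanged.
4. For each subtype and reporter, calculate density (labeled cells divided by layer length) and composition (subtype count divided by all labeled cells). The small accessory bulb can be densely labeled while supplying a modest share of the total. Membrane GFP tends to undercount accessory and external tufted cells, probably because bright fibers hide faint cell bodies.
5. Trust what the reporters agree on. Where they differ, accept axons traceable to labeled source neurons and regard their absence as a likely detection failure. Inspect each target for labeled local neurons, whose processes can resemble incoming axons.

The evidence on these biases is limited to one driver system and supplies no correction factor. Until your own checks are complete, report that accessory projections were detected with this reporter and that other populations may also have been tagged.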